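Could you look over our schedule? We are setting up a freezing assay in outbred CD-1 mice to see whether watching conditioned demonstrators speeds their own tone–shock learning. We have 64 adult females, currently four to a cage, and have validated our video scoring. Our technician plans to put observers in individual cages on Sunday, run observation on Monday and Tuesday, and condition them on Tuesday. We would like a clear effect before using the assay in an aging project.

Make group housing your default and cancel Sunday's routine separation. In C57BL/6J mice, isolation starting only a day before observation weakens later fear acquisition, despite its reputation for increasing social motivation. Your schedule could therefore make a usable assay look poor.

That evidence is narrow and comes from young mice. Adult CD-1 females are an extrapolation, and some strains, such as BALB/cJ, show little socially acquired freezing however they are housed. Run this plan as a pilot first.

1. Keep compatible groups of four unchanged for two to four weeks, apart from demonstrators. On Sunday, transfer each whole group to a clean cage.
2. On Monday, prime each observer with five minutes in the chamber and one unsignaled, two-second shock at 0.5 mA.
3. Have her watch two demonstrators receive ten 30-second tones, each ending with a shock, at one per 120 seconds. Leave waiting animals outside the room so they cannot learn from distress calls.
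4. Put her back with her familiar companions for the night, and repeat the observation on Tuesday.
5. Hold her alone in a clean cage for about 15 minutes, then deliver five tones alone and five pairings. Choose a conditioning shock that leaves room for freezing to rise.
6. Run two control groups with matching housing and priming. Demonstrators get only tones for one and unpaired tones and shocks for the other.
7. Express immobility as a percentage of the 30-second tone, or of the 28 preshock seconds on pairings. Treat trials 1–6 as socially acquired fear and trials 7–10 as direct learning.

If the aging project might require individual cages, assign whole cages to grouped or single housing, cross that with observation, and test the interaction. Look especially at trials 7–10, where a cost is most likely. Until then, keep cagemates together both before and between sessions.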